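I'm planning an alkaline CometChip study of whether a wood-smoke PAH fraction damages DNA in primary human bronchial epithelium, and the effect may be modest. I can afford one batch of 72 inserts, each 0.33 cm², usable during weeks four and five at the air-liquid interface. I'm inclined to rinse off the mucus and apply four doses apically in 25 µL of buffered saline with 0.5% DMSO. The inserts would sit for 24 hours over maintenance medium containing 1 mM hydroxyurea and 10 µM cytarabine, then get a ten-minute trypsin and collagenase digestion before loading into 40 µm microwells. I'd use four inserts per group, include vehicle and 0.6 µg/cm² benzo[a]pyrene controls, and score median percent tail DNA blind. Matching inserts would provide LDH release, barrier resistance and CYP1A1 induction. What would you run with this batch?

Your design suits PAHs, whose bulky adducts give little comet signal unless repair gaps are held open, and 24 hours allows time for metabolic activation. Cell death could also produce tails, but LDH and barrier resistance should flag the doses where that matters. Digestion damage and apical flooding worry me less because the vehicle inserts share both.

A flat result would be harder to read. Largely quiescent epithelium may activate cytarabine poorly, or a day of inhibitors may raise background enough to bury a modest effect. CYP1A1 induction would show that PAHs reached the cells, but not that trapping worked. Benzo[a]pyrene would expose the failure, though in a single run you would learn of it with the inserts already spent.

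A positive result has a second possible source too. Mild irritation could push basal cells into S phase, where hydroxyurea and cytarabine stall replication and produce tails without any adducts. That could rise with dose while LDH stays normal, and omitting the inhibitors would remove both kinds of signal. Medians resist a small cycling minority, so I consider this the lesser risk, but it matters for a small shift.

Both worries lead me to ask how little inhibitor will still trap repair. Testing one strength cannot tell you, since benzo[a]pyrene might clear a background that hides your weaker fraction. Which way to adjust rests on limited experimental evidence, as the biology could argue either way. Differentiated bronchial cultures tend to show raised control damage at 1 mM hydroxyurea with 10 µM cytarabine, and roughly fourfold less generally preserves trapping with a lower baseline.

I would titrate on 24 inserts early in week four, using 0, 0.125, 0.25 and 1 mM hydroxyurea at a constant 100:1 ratio to cytarabine, with triplicate vehicle and benzo[a]pyrene groups. Take the level giving the clearest separation with intact barriers and vehicle tail DNA no higher than about 20%, which will probably be 0.25 mM.

Use it in week five for your six groups, with four comet and three companion inserts each. Give the last six vehicle or top dose with EdU and no inhibitors, to check for increased cycling.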